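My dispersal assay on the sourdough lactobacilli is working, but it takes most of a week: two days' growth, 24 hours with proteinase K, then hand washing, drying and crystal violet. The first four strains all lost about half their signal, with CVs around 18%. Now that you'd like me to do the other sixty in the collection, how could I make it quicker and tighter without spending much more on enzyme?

I'd move to 96-well peg lids and shorten the digestion. Hand washing is probably your main source of scatter, and with pegs you wash every film identically by moving the lid between plates. First run your four known strains on pegs, comparing 1, 2, 4 and 24 hours of enzyme. A few hours is often enough.

1. Adjust overnight cultures to the same density, around OD600 0.05, and dispense 150 µL per well with a multichannel. Fill the perimeter with sterile medium to limit evaporation and provide blanks.

2. Give each strain three treated and three buffer-only pegs. Nine strains plus a reference fill the inner 60 wells, so the collection takes seven plates.

3. Keep the 48-hour growth unless the pilot shows that 24 gives similar signal and dispersal.

4. Rinse, then treat in 180 µL at your current concentration for the shortest time that gave the full effect. At 100 µg/mL, one pass uses about 4 mg of enzyme. Try half and quarter strength in the pilot, and freeze single-use aliquots.

5. Rinse twice, dry for 30 minutes, stain in 200 µL of 0.1% crystal violet for 15 minutes and rinse three times. Elute in 200 µL of 30% acetic acid and read at 590 nm.

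6. Subtract blanks and express the change against each strain's own buffer control. Record any increases too, since protease may loosen some films so that they take up more dye without detaching. Run three independent cultures on staggered days, flagging strains that barely form a film.

Plates inoculated on Monday can then be read on Wednesday, and CVs of 10 to 15% are a reasonable target.

Some lactobacilli mostly settle and grow poorly on pegs. If yours do, or the lids cost too much, keep flat-bottomed plates, use the short digestion, and wash by gently submerging the whole plate and blotting it upside down. Retest apparent nonresponders at 24 hours before calling them resistant.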